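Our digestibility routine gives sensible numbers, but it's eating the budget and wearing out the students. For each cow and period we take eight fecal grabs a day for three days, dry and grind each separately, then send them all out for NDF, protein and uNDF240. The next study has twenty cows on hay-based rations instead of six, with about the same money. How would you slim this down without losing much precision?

Pool the feces into one composite per cow per period before drying, and cut to eight grabs in total. Cows are your replicates, so analyzing each grab adds little. You'd send 20 fecal samples per period instead of 144.

1. Sample every nine hours over three days, for example at 3 am, noon and 9 pm, then 6 am and 3 pm, then midnight, 9 am and 6 pm. That still covers every third hour of the clock.
2. Add 150 g from each grab to that cow's tub in the freezer.
3. Thaw, mix thoroughly, dry about 500 g at 55°C and grind once. Keep the rest for reruns.
4. Submit everything together, spending some savings on duplicate fecal uNDF240 and triplicate diet uNDF240, since a diet error affects every cow fed it. Keep sampling feed and refusals daily and pool those too.

You can check the loss for free by recalculating your old results from the matching eight grabs and comparing them with all 24. Try four grabs covering every sixth hour as well, which may be enough if you feed twice daily or more.

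If you feed a dry TMR once each morning, you may be able to drop the nights. On each of the three days, sample 12 hours after feeding and at the next delivery, when the marker's high and low roughly cancel, or just once at about 8 hours. These times aren't firmly established, so check that they don't run consistently high or low in your old results.

If money is still short, NIR with a fecal calibration checked against wet chemistry can cover protein and NDF, but keep the actual incubation for uNDF240. Don't pool across cows, because that loses your replication.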